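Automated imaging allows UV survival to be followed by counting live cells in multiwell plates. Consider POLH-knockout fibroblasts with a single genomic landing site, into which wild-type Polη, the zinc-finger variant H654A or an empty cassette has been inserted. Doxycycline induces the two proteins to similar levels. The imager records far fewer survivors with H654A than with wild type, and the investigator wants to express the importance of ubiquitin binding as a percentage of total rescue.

The usual analysis places the variant on a scale between wild type and empty cassette, which wrongly assumes that lost binding must explain its whole defect. A substitution in the ubiquitin-binding zinc finger (UBZ) can leave Polη depleted from chromatin and less protective than a protein with no UBZ at all. Neither a shared insertion site nor precise counting detects this.

The essential addition is a cassette encoding residues 1–511 followed by a nuclear localization signal. Build the experiment around it.

1. Pair this truncation with full-length Polη mutated only in PIP2, the PCNA-binding box near residue 707 that the truncation lacks. Nearly normal rescue is expected from this control.

2. Prepare two cassettes to test redundancy. Replace the conserved hydrophobic residues with alanines in all three PIP boxes of the full-length protein, and in PIP1 and PIP3, near 443 and 483, of the truncation. Weaker rescue by the second points to a UBZ contribution.

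3. Grow irradiated and unirradiated dishes of every line. Remove soluble protein with mild detergent and release chromatin protein from the pellet with micrococcal nuclease. Immunoblot both extracts beside whole-cell and insoluble material. Do not substitute the imager's focus counts, since PIP2 mutants work on chromatin without forming foci.

4. Induce stable pools to comparable expression and obtain D37, the dose leaving 37% survival. From these doses, compute the share of rescue lost as (wild type − construct)/(wild type − empty cassette), and multiply by 100.

When H654A is both scarce on chromatin and less protective than the truncation, quote the truncation's loss minus that of the PIP2 control. Expect it to account for only part of the rescue. Agreement between the designs, with normal chromatin levels, makes attribution to binding safer.

The percentage remains approximate because the deleted region also carries RAD18-binding, REV1-binding and regulatory sites. The excess defect of point mutants is unexplained and is known from short-term caffeine assays in transformed fibroblasts, so measure its size for this substitution and readout.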